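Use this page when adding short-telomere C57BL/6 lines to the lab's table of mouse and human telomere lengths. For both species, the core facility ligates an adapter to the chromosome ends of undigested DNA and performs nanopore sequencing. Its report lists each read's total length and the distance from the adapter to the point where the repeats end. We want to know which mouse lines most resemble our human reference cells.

Subtracting 10 kb out of habit would understate these mouse telomeres. That correction belongs to HinfI blots, where fragments include subtelomeric DNA. These reports measure the repeats alone, so proceed normally.

1. Sort reads longest first and track the running median repeat length, because short reads can contain only short complete telomeres.
2. Stop including reads once read length falls below that median, to limit this bias.
3. Compare the medians and the fractions under 3 kb directly, since both species' values already exclude the subtelomere.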